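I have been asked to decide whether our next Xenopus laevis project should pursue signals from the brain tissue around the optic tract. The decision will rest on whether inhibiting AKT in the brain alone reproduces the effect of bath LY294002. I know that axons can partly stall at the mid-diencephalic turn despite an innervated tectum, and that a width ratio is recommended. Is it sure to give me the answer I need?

It detects the narrowing at this turn, where both manipulations are known to produce it, so I can use it directly. It is no guarantee against every miss, since spreading beyond the turn can hide a stall, and it is not established as more sensitive than angle or length. I will keep those scores too. My biggest risk is relying on arrival alone, because a tract could lose half its width, still reach the tectum, and persuade me to drop the project.

First I need the groups. I will expose brains to 20–25 µM LY294002 or solvent at stage 33/34. In other embryos I will electroporate dominant-negative AKT or a control construct into the brain at stage 28, sparing the eye. I want 15–30 brains per group, bulk-labeled at stage 40.

Next I will settle landmarks, tract edges and the measurement endpoint on pilot controls, and have the lateral images coded. W1 is the perpendicular width at the turn, and W2 is the greatest width past it. If nothing passes, W2 is zero. Tracts that never get to the turn go in their own tally.

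Then I will calculate W2/W1 for every well-filled brain, however good its tectum looks, and compare each treatment with its own control. I must examine both widths and note bundling, because a swollen W1 also lowers the ratio. Nor can I translate the ratio into a number of stalled axons. I am looking for a reduced W2 with endings at the turn, and I will keep siblings to a later stage to check for catch-up.

Narrowing with the brain-only construct would show that inhibition in brain tissue is sufficient, while leaving open that the drug also acts directly on axons. Sufficiency is enough to justify the project, so I will make that narrowing my criterion for going ahead.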